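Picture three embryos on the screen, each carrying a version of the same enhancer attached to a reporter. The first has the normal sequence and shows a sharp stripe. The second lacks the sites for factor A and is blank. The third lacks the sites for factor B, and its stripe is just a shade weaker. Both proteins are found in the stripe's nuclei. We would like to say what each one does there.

Pictures like these can come about in two ways. Perhaps A activates and B contributes a little. Or perhaps B is a powerful repressor that A keeps in check. Take away A's sites, and B shuts everything down. Take away B's sites, and you gain nothing, because B was already restrained. Removing the A protein gives a blank embryo in both stories.

So you need a fourth embryo, with both sets of sites mutated. It feels odd to further mutate a dead enhancer, but you are asking whether it comes back.

Stain all four genotypes together and normalize the stripe to a co-stained reference. Subtract wild type from the B mutant, then subtract the A mutant from the double. If only the second difference is clearly positive, infer counter-repression. If both are positive, B is an ordinary repressor. Without rescue, A may activate, or may oppose something you haven't tested.

Our evidence comes from one enhancer, so we don't know how often this happens. Test your own double before assigning either role.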